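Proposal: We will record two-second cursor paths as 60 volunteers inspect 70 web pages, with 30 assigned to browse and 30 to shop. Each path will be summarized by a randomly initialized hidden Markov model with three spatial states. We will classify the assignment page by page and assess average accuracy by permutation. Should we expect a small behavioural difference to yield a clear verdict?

Review: Class imbalance often inflates accuracy, but your groups are equal.

My concern is that the features come from a stochastic fit and are then treated as measurements. Later statistics inherit that one draw without counting its variability. In brain imaging, a randomly started denoiser can reverse the ranking of cleaning pipelines on a rerun, although resampling participants from one run shows no such spread.

Your permutations likewise reuse one set of models. For brief eye movement records, the seed can tip significance either way, even over many images. Cursor paths may behave similarly, so an apparently clear verdict could be accidental.

Please settle this by naming at least ten seeds now and carrying each through fitting, cross-validation and about 2,000 volunteer-level shuffles. Verify that shuffled accuracy is around 50%, investigating leakage if it is much higher. Publish every seed's accuracy, chance level and p-value, and claim a stable verdict only if they agree.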